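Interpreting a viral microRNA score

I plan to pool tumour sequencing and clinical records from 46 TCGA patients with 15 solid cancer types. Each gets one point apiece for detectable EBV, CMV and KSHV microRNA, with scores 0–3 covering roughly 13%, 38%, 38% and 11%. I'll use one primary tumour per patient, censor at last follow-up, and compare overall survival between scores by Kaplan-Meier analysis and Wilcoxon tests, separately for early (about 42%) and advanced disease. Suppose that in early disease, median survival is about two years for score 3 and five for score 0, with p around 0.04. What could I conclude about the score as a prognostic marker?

I'll start by turning the percentages into people. Of 46 patients, about six score 0 and five score 3. Early disease accounts for about 19 patients, so if stage is spread evenly, I am comparing two or three people with about two. Each median then rests on one or two deaths, and censoring may leave even less information.

Could chance produce two years against five? With two patients against three, there are only ten ways to allocate the survival ranks. Even perfect separation without censoring gives an exact two-sided p of 0.2. A value of 0.04 would therefore probably come from a large-sample approximation that fails at these numbers, unless the extreme scores happen to cluster in early disease. If it comes from a test across all four groups, it still leans on those tiny extremes. There are also six possible pairwise comparisons in each of two stage groups.

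Then I ask which cancers these few people have. Early-stage survival ranges from a couple of years in pancreatic cancer to decades in thyroid or prostate cancer, so tumour type alone can easily exceed the three-year gap. With 15 types among 46 patients, the two groups may share no diagnosis at all. One or two aggressive cancers landing in score 3 would be enough, and 19 patients cannot support adjustment for that.

I could not conclude that the score is prognostic, or that it isn't. The likeliest reading is a chance difference in which patients and cancers fell into two tiny groups. I would report it descriptively, listing each patient's cancer type, follow-up and outcome, with an exact permutation test. To assess the marker, I would fix the score in advance and test it in hundreds of independent patients, stratifying by cancer type and adjusting for stage, age and sequencing depth.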